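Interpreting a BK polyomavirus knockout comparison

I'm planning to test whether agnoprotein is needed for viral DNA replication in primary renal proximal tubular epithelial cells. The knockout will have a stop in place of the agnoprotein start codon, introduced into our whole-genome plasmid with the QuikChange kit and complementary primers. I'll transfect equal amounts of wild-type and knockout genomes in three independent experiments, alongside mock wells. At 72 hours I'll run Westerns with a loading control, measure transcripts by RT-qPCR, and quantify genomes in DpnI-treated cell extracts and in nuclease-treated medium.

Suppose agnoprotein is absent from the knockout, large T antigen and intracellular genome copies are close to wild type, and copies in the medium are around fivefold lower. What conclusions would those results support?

My first question is whether leftover input DNA could make the intracellular counts look equal. DpnI cuts bacterially methylated plasmid and spares replicated genomes, so it handles this provided the qPCR amplicon spans DpnI sites. I would confirm digestion with input plasmid or an early harvest. With a signal well above that background, a major replication defect could not easily hide.

I also wonder about unintended effects of the mutagenesis. A stray mutation is possible, and sequencing the viral insert would settle that. Removing the start codon could also alter translation of the downstream capsid genes, so I would include VP1, and ideally VP2/3, on the Westerns. Neither concern is likely to disguise a replication defect when both large T antigen and genome copies are normal, although either could affect the result in the medium.

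I would conclude that agnoprotein is not required for large T antigen expression or viral DNA replication in these cells over 72 hours. The fivefold drop in nuclease-protected extracellular genomes supports a later role in producing or releasing particles. It does not by itself separate packaging from egress or measure infectivity, and comparing nuclease-protected genomes inside the cells would help make the first distinction.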